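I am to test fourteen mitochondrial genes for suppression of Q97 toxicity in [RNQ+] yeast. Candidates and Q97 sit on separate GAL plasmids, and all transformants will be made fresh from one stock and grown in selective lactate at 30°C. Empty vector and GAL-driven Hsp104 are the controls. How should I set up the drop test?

Differences in strain history needn't trouble me, since everything comes fresh from one stock. What catches my eye is that one switch starts both the damage and the defence. Whenever that happens, a slow defence can be overwhelmed before it works, and look like none at all.

Here galactose is the switch, and Q97 aggregates in nearly all expressing cells within six hours. Spotted straight from lactate, even Hsp104 can give only scattered colonies. I would call them escapers and discard real suppressors.

An overnight galactose preculture is known to turn this into uniform rescue, probably because Rnq1 seeds are gradually lost and protected cells grow out. So I'll shift part of each culture into selective 2% galactose overnight, keep the rest in lactate, equalize densities, and spot tenfold dilutions of both on galactose and glucose. I'll call hits mainly from the preinduced set, where Hsp104 should grow evenly while empty vector stays inhibited. In the direct set I'll count colonies, taking those that recur with a candidate, but not with vector, as support for suppression.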